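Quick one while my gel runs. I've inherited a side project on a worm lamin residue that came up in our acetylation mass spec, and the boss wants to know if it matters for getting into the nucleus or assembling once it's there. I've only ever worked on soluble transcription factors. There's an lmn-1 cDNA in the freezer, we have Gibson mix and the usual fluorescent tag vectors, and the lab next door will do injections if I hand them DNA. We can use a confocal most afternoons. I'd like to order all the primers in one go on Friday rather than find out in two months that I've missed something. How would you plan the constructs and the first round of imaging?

Assuming it's a lysine, make wild type, K to R (non-acetylatable) and K to Q (an imperfect acetyl mimic), each with the C-terminal CaaX motif intact and with its cysteine changed to serine. That cysteine's farnesyl membrane anchor may keep a defective mutant at the rim and immobile. This masking isn't established in worms, but the paired set checks for it. Add a nuclear localisation signal mutant as an import control. Put GFP at the N terminus with a short linker and keep the native stop, because the C terminus is farnesylated and clipped.

Use the lmn-1 promoter and 3′ UTR in a single-copy MosSCI vector, since arrays overexpress and silence in the germline, and excess lamin aggregates. Ask next door which landing strain they use. For a quicker somatic look, try arrays at 1 to 5 ng/µl plus marker and carrier DNA.

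Sequence the cDNA now. On Friday, order Gibson primers with 25-base overlaps for backbone, promoter, GFP, cDNA and UTR, four mutagenic pairs (the CaaX pair serves all three versions), and insertion genotyping primers.

Image embryos and larval hypodermis in two independent lines per construct, about 20 animals each, with identical settings. Measure nuclear-to-cytoplasmic ratio for import and rim-to-nucleoplasm ratio for incorporation. Follow with photobleaching over 30 minutes or more, since a rim alone doesn't prove assembly. Compare each mutant with wild type in the same CaaX background, because losing the anchor itself weakens the rim.

Endogenous LMN-1 can carry a mutant along in either background, so also order genotyping primers for crossing into a balanced lmn-1 deletion. If tagged wild type rescues poorly, make the substitutions untagged by CRISPR and immunostain.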